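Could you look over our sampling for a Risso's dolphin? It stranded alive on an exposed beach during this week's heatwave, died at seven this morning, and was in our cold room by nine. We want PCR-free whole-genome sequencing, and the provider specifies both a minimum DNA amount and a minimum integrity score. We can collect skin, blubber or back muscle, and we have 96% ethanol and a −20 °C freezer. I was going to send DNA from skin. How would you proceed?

Take the skin now and preserve it straight away, either at −20 °C or in your 96% ethanol. Both generally work well for an animal in this condition, and skin usually supplies the most DNA and the cleanest.

I would favour frozen deep muscle if the carcass had mummified outdoors, where long exposure probably breaks up the DNA in skin even though yield stays high. Your dolphin died this morning and was chilled within two hours, so that weathering has had no time to happen, heatwave or not.

Cut a few pieces with a clean blade, and freeze some muscle as a routine spare if convenient. Digest the skin overnight and extract as you normally do. Measure concentration and absorbance ratios, then get an integrity score by automated electrophoresis, since concentration cannot stand in for it.

Tissue rankings are not the same in every lab, so let those measurements confirm the choice. If the extract meets each of the provider's requirements, send it.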